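Whatever is least protected tends to disappear during isolation, and afterwards looks as though it was never there. Two things I read today suggest this.

To see where antibodies bind an influenza protein, microscopists purify it with single-armed antibody fragments attached. Fragments that prefer an older strain grip the vaccine version weakly and possibly fall off along the way. A site boosted by vaccination can then be missing from the map.

The other concerns a kinase, aPKC, captured on beads while stalled on its substrate. Isolation probably washes out the ADP that holds it in that state. ATP alone then frees it so quickly that its regulators seem unimportant. Reloading ADP brings their effect back into view.

In each, the main object survives, so nobody misses the smaller part. Now for my own job.

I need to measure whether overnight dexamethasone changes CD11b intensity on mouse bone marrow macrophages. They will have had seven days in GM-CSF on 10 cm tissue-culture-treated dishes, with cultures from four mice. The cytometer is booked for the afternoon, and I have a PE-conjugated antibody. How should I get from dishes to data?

There is a separation here too, since these cells cling tightly and must come off. Anything that attacks their attachments can reach other exposed molecules. The cell corresponds to the recovered complex, and CD11b to the part that slips away. Accutase is not harmless to it: five minutes at room temperature plus ten at 37°C lowers staining, probably by proteolysis. Unequal losses could pass for a drug effect. Unlike ADP, CD11b cannot be added back, so I must prevent the loss.

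I will rinse with calcium- and magnesium-free PBS and add 4 mL of Accutase for ten minutes at room temperature, which leaves CD11b comparable to an EDTA harvest. Loose cells go into cold medium with 10% serum. Many will remain, and I will gently scrape and pool those without warming or waiting. Spare dishes, lifted with EDTA on ice for 15 minutes and scraped, should give matching live-cell intensities.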